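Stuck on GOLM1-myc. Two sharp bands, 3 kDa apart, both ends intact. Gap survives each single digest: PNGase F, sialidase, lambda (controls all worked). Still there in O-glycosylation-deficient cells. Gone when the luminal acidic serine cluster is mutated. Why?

Most likely it is still phosphorylation, by the Golgi kinase FAM20C. It targets luminal serines in acidic motifs, GOLM1 is a known substrate, and a few clustered phosphates can add an apparent 3 kDa. Your lambda control only shows that the enzyme was active. A glycoprotein doublet can survive PNGase F and phosphatase separately yet collapse with both, perhaps because glycans mask the shift, or because glycans or folding shield the phosphates.

So do the double digest first. Heat-denature immunoprecipitated protein in SDS, dilute into excess NP-40, and split it four ways: mock, PNGase F, lambda with manganese, and PNGase F followed by lambda. Keep buffers and incubations identical, with protease inhibitors in and phosphatase inhibitors washed out. Compare PNGase F alone against both. A merged band points to phosphorylation if it keeps the combined signal and phosphatase inhibitors prevent the merging. If the gap survives, add sialidase plus O-glycosidase and try alkaline phosphatase too, since a dense cluster can resist digestion. A Phos-tag gel of deglycosylated material can reveal partial removal.

Then test the kinase. Coexpress FAM20C or inactive D478A with both wild-type GOLM1 and your cluster mutant, and knock FAM20C out or down if you can. Active kinase should push wild-type protein into the upper band, loss should leave the lower band, and the mutant should barely respond.

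The second candidate is an O-glycan that your cells still make. COSMC or C1GALT1 knockouts retain the initial GalNAc, and several of those would survive all your digests. If that is your line, try VVA lectin on the immunoprecipitate, or use ldlD cells without added GalNAc. A short glycosaminoglycan linker is a more distant third, worth testing in xylosyltransferase-deficient cells only if a cluster serine is followed by glycine. Full chains would smear.

Check which band your mutant matches, too. An alanine mutant running with the lower band supports a lost modification, although substitutions can shift mobility themselves. Changing only the glutamates two residues after the serines tests FAM20C recognition while keeping the acceptors.

If it remains ambiguous, send both bands separately for mass spectrometry with EThcD and a second protease, since acidic, multiply phosphorylated peptides are easily missed.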